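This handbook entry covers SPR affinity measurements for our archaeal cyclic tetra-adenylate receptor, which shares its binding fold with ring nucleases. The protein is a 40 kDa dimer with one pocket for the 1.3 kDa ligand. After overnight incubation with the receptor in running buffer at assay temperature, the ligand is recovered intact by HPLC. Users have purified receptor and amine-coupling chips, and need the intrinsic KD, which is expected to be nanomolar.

Use ordinary amine coupling and the native ligand. Crowded surfaces can make affinity look much weaker when ligand binding assembles a protein into an enzyme that cleaves it, because escaping products are mistaken for dissociating ligand. This receptor leaves its ligand intact, so turnover contributes nothing to the off-rate. There is no reason to buy a non-cleavable analogue or search for a low-density plateau.

1. Choose a loading that gives a clear response, using Rmax = immobilised RU × ligand mass/protein mass. Here, 1,000 RU of dimer gives a theoretical maximum of about 33 RU, which is ample on most instruments.
2. Activate the chip with EDC/NHS, couple the receptor in low-salt buffer below its isoelectric point, and block with ethanolamine. Activate and block an empty flow cell too, so that bulk shifts and binding to the matrix can be subtracted.
3. Dilute the ligand in running buffer and let the baseline settle. Small analytes give small responses, which buffer mismatch or drift can obscure.
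4. Run buffer blanks, followed by a single-cycle series rising threefold from 0.1 to 200 nM. Start with injections of 120 s and a final dissociation of 600 s. Lengthen the dissociation if there is too little decay to define the off-rate.
5. Subtract the reference and blank traces, then fit a 1:1 model, since each dimer has one pocket. Calculate KD = koff/kon.
6. Inspect the residuals and compare fitted with theoretical Rmax. A low value suggests partly inactive protein, while an excessive one suggests nonspecific binding. Repeat at a second flow rate as the routine check for mass transport.
7. Replicate with fresh ligand dilutions to estimate uncertainty, and record the buffer and temperature because affinity depends on both.

Once these normal quality checks pass, report the fitted KD as the receptor's intrinsic affinity.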